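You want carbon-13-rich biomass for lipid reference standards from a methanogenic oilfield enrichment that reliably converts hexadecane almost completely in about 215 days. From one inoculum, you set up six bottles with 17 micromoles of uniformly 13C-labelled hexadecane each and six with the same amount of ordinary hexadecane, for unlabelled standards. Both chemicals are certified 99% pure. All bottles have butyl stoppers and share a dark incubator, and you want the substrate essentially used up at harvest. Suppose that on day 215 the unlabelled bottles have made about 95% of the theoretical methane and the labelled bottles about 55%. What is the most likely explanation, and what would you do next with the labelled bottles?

Methane on day 215 tells you how far the whole food chain has got by one date. It does not tell you how far it will eventually get. Each bottle could yield about 208 micromoles, so the labelled bottles are roughly 83 micromoles behind their partners. That is too much for ordinary measurement scatter.

First ask whether they had less to work with. Labelled hexadecane is about 7% heavier, so even weighing it with the wrong molecular mass would explain little. A 1% impurity cannot account for the missing carbon either. Leaks and absorption into butyl rubber should affect both sets alike, as should temperature and inoculum. The detector matters more, because infrared or mass-selective readings can miss heavy methane, whereas flame ionization responds to both forms almost equally.

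Next ask whether the organisms could simply be slower. Enzymes typically handle carbon-13 up to a few percent more slowly, which sounds too small. Here, though, nearly every substrate carbon is heavy, and the partners live on very narrow energy margins. A small loss in growth rate also compounds over successive doublings. If methane accumulates roughly exponentially until the substrate runs low, 55% against 95% can represent only about one doubling of delay. A trace inhibitor in the labelled chemical could do the same, and the certificate does not exclude it, but substantial methane production argues against severe poisoning.

Either kind of slowing leaves substrate or intermediates unconverted, so harvesting now would waste expensive label.

Most likely, the heavy substrate has slowed growth and these bottles are running late. I am only moderately sure of that cause, but more confident that they will finish. Keep them sealed and incubating unchanged, probably for another one to three months. Measure each bottle's methane fortnightly by gas chromatography with flame ionization detection, and harvest when it levels off near the unlabelled yield.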